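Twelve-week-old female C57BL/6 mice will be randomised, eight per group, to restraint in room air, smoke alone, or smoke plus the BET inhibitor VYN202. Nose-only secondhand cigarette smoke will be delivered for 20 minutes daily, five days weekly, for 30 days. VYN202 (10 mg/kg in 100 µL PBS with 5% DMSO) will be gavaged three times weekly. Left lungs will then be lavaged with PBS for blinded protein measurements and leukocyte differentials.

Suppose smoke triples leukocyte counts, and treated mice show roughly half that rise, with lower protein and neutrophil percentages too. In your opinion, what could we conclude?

Let's set room-air counts at one, so smoke gives three and treatment about two. Protein and neutrophil percentage fall too. Poorer lavage recovery could lower total cells, but would hardly explain that shift in the differential.

Only the treated mice receive DMSO, which can affect inflammation, so could the vehicle be responsible? Each dose contains 5 µL, roughly 0.3 g/kg in a 20 g mouse, given orally three times weekly. That is an ordinary vehicle exposure, and substantial systemic anti-inflammatory effects generally need larger or more frequent doses. It is unlikely to remove half the smoke response. Gavage also adds stress, but a few seconds of handling is small beside the repeated 20-minute restraint that all groups share. Giving the smoke group vehicle gavage would formally settle both points, though we wouldn't expect it to change the result.

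We can reasonably conclude that VYN202 partially reduces smoke-induced airway inflammation in these mice, with fewer recruited neutrophils and lower lavage protein, consistent with less barrier leakage. Because dosing accompanies exposure, this shows attenuation of developing inflammation, and leaves reversal of established disease or protection from emphysema untested.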